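A mosquito kept at 30 °C can carry malaria cysts on its gut and never have parasites in its salivary glands, possibly because the cysts are cleared or fail to burst. Gut counts then overstate infectiousness, as any tally of a first stage does when a later one fails.

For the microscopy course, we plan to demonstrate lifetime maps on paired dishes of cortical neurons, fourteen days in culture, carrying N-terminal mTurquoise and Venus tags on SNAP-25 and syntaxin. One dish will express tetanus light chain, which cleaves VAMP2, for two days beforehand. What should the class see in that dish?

FRET, too, is read partway through a process, and a break further along can leave it standing. SNARE pairing corresponds to the cyst, and fusion to arrival in the glands. Students equating the two would call a silent dish active.

Expect hotspots. Cleavage nearly removes post-fusion complexes and shaft FRET, but about 12% remains bound in boutons, probably as binary complexes promoted by the active zone. Prepare as follows.

1. Match acceptor expression near endogenous levels in both dishes.
2. Subtract adjacent shaft binding from untreated bouton binding. The difference, usually 10–14 points, roughly predicts the silenced boutons.
3. Confirm cleavage by VAMP2 immunostaining and near-background shafts.
4. Use a separate donor-only dish to demonstrate zero binding.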